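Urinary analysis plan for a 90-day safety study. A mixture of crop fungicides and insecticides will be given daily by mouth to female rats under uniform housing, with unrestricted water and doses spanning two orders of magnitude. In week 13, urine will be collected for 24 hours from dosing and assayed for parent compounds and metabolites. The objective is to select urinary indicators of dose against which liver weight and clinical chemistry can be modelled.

Each collection yields one volume and a concentration for every analyte, and their product is the amount excreted. Although amount is commonly presumed superior, in rats kept and dosed this way it improves R² by mere hundredths for most polar metabolites. Poorer fits have been described for the other analytes, so blanket conversion could pass weaker indicators to the liver models.

Volume will first be plotted against dose. Any shift will require both measures to be reported. Where body weights differ, volume and amount will be expressed per kilogram.

If volume is stable, each analyte's log concentration will be regressed on log volume after dose-group means are removed from both. Amount will be tried first where the slope's interval falls entirely below −0.5, indicating less log-scale scatter. It will serve as a sensitivity analysis where the interval contains −0.5.

Indicators will be selected on linear fit, rank correlation and separation of consecutive groups. They will enter the liver and clinical chemistry models in ng/mL unless amount has shown a clear advantage.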